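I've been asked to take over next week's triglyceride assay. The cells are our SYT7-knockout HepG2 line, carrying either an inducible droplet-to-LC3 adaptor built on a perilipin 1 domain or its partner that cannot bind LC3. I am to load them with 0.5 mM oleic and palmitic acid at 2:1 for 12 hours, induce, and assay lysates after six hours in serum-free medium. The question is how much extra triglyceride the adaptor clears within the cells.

My instinct is to subtract one lysate value from the other. Before I do, is there another place the missing fat could go?

In ordinary HepG2 cells there is. Tethering droplets to LC3 drives triglyceride into the medium by lysosomal exocytosis, so a drop in the lysate mixes internal clearance with export. With those cells I would have to assay the medium before interpreting the loss.

But this line lacks SYT7, and the induced export requires it. The adaptor will not be removing extra cargo by that route. Tethering also lowers lysosomal acidity signals, which would concern me if I were counting droplets with a pH reporter. My readout is triglyceride in a lysate, so that does not affect the measurement either. The ordinary subtraction fits the job.

First, I'll seed both lines at the same density and load them together. The nonbinding adaptor is the right baseline, because the perilipin 1 domain increases lipid storage on its own.

Second, I'll harvest some wells of each line at the end of loading. That keeps a difference in starting stores from passing for a difference in clearance.

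Third, I'll wash the remaining wells, induce both lines identically, and harvest after the six serum-free hours.

Fourth, I'll read triglyceride against a standard curve, with a free-glycerol blank, and normalize to protein. All samples from one run will go on the same plate.

Fifth, I'll calculate starting minus final triglyceride for each line, then subtract the control's loss from the active adaptor's loss. I'll repeat this with independent cultures to put an interval on the difference.

I don't need an export arm or an imaging calibration for this question. I'll run the lysate assay as planned and report the difference as the extra net intracellular clearance in SYT7-knockout cells.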